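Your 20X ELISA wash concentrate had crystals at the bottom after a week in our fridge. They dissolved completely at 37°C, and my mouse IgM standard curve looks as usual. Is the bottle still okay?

Yes, the bottle is fine to use. A 20X wash concentrate contains enough salt that some commonly crystallizes in the cold, and warming to 37°C is the usual remedy. Once everything has dissolved, the concentration is back to what it was, and your normal IgM standard curve supports that. There is no need to replace it or repeat the assay.

For your next plates:

- Check the bottom of the bottle before pouring. If crystals have returned, warm it with the cap on until clear, then invert gently to mix without foaming.
- Dilute one part concentrate with 19 parts deionized water. For example, 25 ml plus 475 ml makes 500 ml, which is usually enough for one plate washed by hand. Allow extra for priming a washer.
- Let the diluted buffer reach room temperature before use. It should not crystallize at 1X.
- Store the concentrate at room temperature if the label allows it. Otherwise, keep it refrigerated and expect to warm it again, which does no harm.

The one thing to avoid is pouring off concentrate while crystals remain, because that portion will be short of salts and the remainder too strong. If you took a small amount that way before noticing, it is unlikely to matter for washing, but make a fresh batch of 1X from the redissolved stock.

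You would only need a new bottle if it developed visible growth or cloudiness that persisted after warming and returning to room temperature.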